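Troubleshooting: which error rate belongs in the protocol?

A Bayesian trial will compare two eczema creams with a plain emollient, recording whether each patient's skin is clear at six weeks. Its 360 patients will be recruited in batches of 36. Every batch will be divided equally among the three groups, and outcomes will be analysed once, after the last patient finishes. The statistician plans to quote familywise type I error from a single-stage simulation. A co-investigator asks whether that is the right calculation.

Check whether accumulating outcomes can change who gets recruited to which group. A single-stage figure can mislead when they do. In particular, dropping arms by expected loss is known to lift false positives in one simulated three-arm Bayesian design, despite leaving the total and final rule alone. A trial with that feature needs simulations that include the dropping, and a larger first stage if it misses its target.

Here every batch is split equally and there is only one analysis. Each group receives 120 patients whatever the early outcomes look like. The batches merely organise recruitment, so this is a single-stage trial and there is no first look to delay.

Proceed in the ordinary way. Generate at least 5,000 datasets of 120 patients per group, all at the expected emollient response rate. Apply the planned prior and final rule, and record the proportion favouring either cream. Repeat with a worthwhile cream effect to obtain power. Provided type I error is below 5% and power exceeds 80%, quote the single-stage figure as the statistician intended.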